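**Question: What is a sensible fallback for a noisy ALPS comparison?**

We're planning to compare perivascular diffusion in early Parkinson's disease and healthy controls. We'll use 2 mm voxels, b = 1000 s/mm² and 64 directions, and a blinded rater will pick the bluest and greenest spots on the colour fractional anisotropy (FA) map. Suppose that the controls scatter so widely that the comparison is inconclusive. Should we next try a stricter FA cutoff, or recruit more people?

**Best answer**

First ask whether a high score can be earned in two ways. When it can, people differ for reasons you never intended to measure, and whichever group takes the second route more often is flattered. In picture memory tests, calling a lookalike "new" is credited as spotting a change, yet someone who can't recall the original gives the same answer.

The second route to high ALPS is a minority of fibres crossing left to right. They add diffusion along the very axis attributed to perivascular spaces. Uneven amounts widen your scatter, and an excess in controls would resemble a patient deficit. Recruiting more people would leave that bias intact.

A stricter cutoff won't help either, because crossings inflate the index in voxels with normal FA and pure colour. Compute λ2/λ3, the middle tensor eigenvalue over the smallest, and black out values above about 1.8 on the colour map. Have your rater place fresh 2 × 2 voxel regions in each band and hemisphere, avoiding every black voxel. Report both versions, expecting the new values to be lower and usually less variable.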